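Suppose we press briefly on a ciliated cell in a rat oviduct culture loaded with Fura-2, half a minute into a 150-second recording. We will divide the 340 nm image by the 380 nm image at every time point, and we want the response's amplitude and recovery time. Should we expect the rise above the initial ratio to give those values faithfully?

The natural first move is to subtract the initial ratio, but expect bias if the channels decline unequally, as they can in these cells.

As a simple model, let the signals be U(t)·exp(−pt) and V(t)·exp(−qt). Their ratio is R(t) = Q(t)·exp(−bt), where Q = U/V and b = p − q. Subtraction gives

R(t) − R(0) = [Q(t) − Q(0)]·exp(−bt) − Q(0)·[1 − exp(−bt)].

For positive b, the peak shrinks and recovery looks faster. Negative b reverses both errors.

At rest, the model reduces to D(t) = a·exp(−bt), so R(t)·D(0)/D(t) would recover Q. Real drift need not follow this form, which makes it a first correction to try.

Record an unstimulated field for 150 seconds, and examine it with and without background subtraction. If no meaningful drift remains, keep the constant baseline. Otherwise, fit D to whole-field ratios from before the press only, since the final frames generally still contain response. Fit that same window in the unstimulated field, and apply the correction only if it predicts the remaining two minutes.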